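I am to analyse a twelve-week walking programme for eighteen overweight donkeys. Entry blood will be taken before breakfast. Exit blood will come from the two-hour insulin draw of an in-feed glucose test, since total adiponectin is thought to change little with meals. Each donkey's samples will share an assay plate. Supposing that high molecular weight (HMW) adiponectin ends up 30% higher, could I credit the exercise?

Most people would ask about drift between plates, but each pair runs together, so I can drop that. What bothers me is that we are trusting one fraction to hold still because the sum does. A sum can barely move while one part changes sharply, since the other parts dilute or offset it. I remember that a resistance gene can spare a virus-infected plant most of its yellowing while its leaves curl as before, so that an overall severity score shows little benefit.

Total adiponectin is my overall score, and HMW could be the yellowing. If glucose lifts it, only my exit values get the lift, and I would be praising twelve weeks of walking for the work of one meal.

In horses and ponies, this test does raise HMW adiponectin within two hours, typically by 20–50%, while the total appears stable. Nobody knows why. For donkeys it is only a suspicion, but 30% sits squarely in that range, so I couldn't separate exercise from sampling.

I'll ask for hay and concentrates to be withheld for the same period at both visits, at least three hours, and for the exit HMW sample to be drawn just before the glucose meal. Subtracting that value from each donkey's two-hour value should show whether donkeys respond too. Only the pre-meal values will go into my test of the programme.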